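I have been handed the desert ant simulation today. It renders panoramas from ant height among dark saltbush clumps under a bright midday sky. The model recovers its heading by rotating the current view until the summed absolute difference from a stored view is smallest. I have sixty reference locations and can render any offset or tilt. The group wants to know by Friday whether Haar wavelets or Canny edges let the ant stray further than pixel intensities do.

Most people would start by running both encodings against raw greyscale. But what would a win tell me? The largest pixel differences will be between sky and bush, so raw matching will probably align nearby silhouettes, which move most as the ant strays. Edges and wavelet details turn uniform sky into zeros. I would be measuring sky removal and feature extraction together.

So my first job is a fair baseline. I'll convert to greyscale, export the renderer's sky mask and check that it spares the bright sand. Then I'll set sky pixels to zero in both stored and current views, leaving everything else alone. Zero isn't an optimised value, so I must confirm that it reduces sky-to-terrain contrast. This deserves the most care, since at 1°/px it can move pixels from about last to level with edges and ahead of wavelets. Raw greyscale stays in the table alongside.

Next I'll run everything at 0.5, 1, 2 and 4°/px. For wavelets I'll use first-level vertical Haar detail magnitudes, trying horizontal details at the coarse settings. If wavelets lead, I expect it at 0.5°/px, where distant, stable bushes still give strong coefficients. Smoothing should erode that benefit. Summing magnitudes down each column will show me which bushes carry the weight.

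For scoring, I'll displace views sideways, call errors above 22.5° failures and find the distance at which 10% of locations fail. I'll check that other cutoffs preserve the order. Then I'll repeat with 5° and 10° of pitch and roll, and with an obstruction. Pitch could ruin coarse edges, and obstruction could hurt my masked pixels.

These expectations rest on thin, mostly simulated evidence, so our own ranking has to decide. On Friday I'll call an encoding better than intensities only if it beats the pixels with their sky zeroed.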